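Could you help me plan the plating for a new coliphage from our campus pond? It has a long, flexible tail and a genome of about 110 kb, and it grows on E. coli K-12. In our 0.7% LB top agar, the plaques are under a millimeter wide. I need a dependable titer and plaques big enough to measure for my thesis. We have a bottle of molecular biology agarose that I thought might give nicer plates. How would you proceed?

Plaque size and plaque count depend on the gel as well as on the phage. An overlay as firm as yours can keep plaques tiny and make the titer read severalfold low, probably because it restricts phage movement.

Leave the agarose on the shelf. It forms a stronger gel, and at the same low percentage it can give plaques half as wide as agar does, or smaller, with lower counts too. Agarose at around 0.15% is worth testing for jumbo phages above 200 kb, but yours is well below that.

Make your starting overlay with 3 g of ordinary bacteriological agar per liter of LB (0.3%), over a 1.5% agar base. The evidence behind this choice is narrow, so confirm it for your isolate.

1. Plate a single dilution series in 0.2%, 0.3% and 0.5% agar, in duplicate, on three independent occasions. Keep the K-12 density, incubation and overlay volume identical. This advice is based on 10 mL overlays, and thinner ones may behave differently.
2. Leave the plates level for 30 minutes at about 20 °C, and longer for 0.2%. Incubate them lid-up if the top might slide.
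3. Photograph them next to a ruler and measure isolated plaques. Calculate PFU/mL as plaques ÷ (mL plated × dilution), entering the dilution as, for example, 10⁻⁷.
4. Compare the log titers and find where softer agar stops adding plaques. This is the key check on your titer. The plateau marks the best recovery under your conditions, though some infectious particles may still go undetected.
5. From that plateau, take the softest overlay that sets reliably and keeps plaques apart. Expect 0.3% to suit routine titering. For the largest plaques, consider 0.2% with fewer per plate.

Then keep the recipe unchanged and state it in your thesis. Your earlier titers and diameters will not be directly comparable with the new ones.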